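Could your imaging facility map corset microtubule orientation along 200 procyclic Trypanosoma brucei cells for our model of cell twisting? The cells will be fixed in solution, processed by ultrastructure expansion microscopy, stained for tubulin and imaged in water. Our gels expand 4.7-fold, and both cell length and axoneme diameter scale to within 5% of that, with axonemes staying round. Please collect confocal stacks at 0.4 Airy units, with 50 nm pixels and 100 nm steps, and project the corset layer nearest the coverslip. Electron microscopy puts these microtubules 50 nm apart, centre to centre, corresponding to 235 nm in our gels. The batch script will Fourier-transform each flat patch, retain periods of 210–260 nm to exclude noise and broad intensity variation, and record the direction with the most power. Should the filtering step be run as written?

A 235 nm period is sampled adequately by 50 nm pixels, and a pinhole of 0.4 Airy units should make it resolvable with a suitable high-aperture objective, although contrast will be modest. Using the nearest layer limits aberration and avoids superimposing the opposite side of the corset, while flat patches limit foreshortening. The acquisition is therefore reasonable.

The filter is more demanding, since it accepts only spacings equivalent to about 45 to 55 nm before expansion. A 5% error in the expansion factor alone would give 223 to 247 nm and pass safely. But does the 50 nm figure describe these cells as they enter the gel? It comes from electron microscopy, with the preparation unspecified, and conventional dehydration and embedding can shrink specimens. If that preparation reduced the spacing by 15%, the period in the gels would be about 276 nm. Spacing also need not be constant along a tapering cell.

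The expansion checks do not close this gap. Cell length mainly reports expansion along the microtubules, and axoneme diameter reports on a separate structure with its own crosslinks. Neither measures the sideways separation of corset microtubules, which depends on how the cell's circumference responds to fixation, denaturation and swelling. Both checks could pass while that separation lay outside the window.

In that event, the filter would remove the real peak, yet the script would still report whichever direction had the most remaining power. Noise filtered to a narrow band looks like regular stripes, so the output could appear convincing. Patch edges might supply a consistent false direction, and if only some regions fell outside the band, the errors could mimic a change in twist along the cell.

The spacing may prove to be near 235 nm, but that is too uncertain to justify running the filter as written. The band should be set from unfiltered spectra of patches along several of these expanded cells, and the batch should leave an orientation unassigned wherever no peak stands clearly above background.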